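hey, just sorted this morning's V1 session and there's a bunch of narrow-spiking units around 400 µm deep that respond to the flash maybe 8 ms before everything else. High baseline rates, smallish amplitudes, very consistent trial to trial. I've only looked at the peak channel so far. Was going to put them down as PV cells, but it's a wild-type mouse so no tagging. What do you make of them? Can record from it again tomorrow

I'd bet on thalamocortical axons from dLGN. That depth is about layer 4, and the small spikes, high rates and reliability all fit. PV cells can lead their neighbors by a few milliseconds, but 8 ms is a lot.

Today, plot average waveforms across all channels, clipped near 5 µV. Brief spikes with propagation delays and a widespread second peak lasting over 1 ms suggest axons, while a compact footprint favors somata. In cross-correlograms, a sharp peak in neighbors 1 to 3 ms later supports afferents, and a trough supports interneurons.

Tomorrow, run sparse noise and drifting gratings. Small, single-sign receptive fields and strong modulation at the drift frequency favor dLGN. If needed, finish with cortical muscimol. Afferents can lose most of their firing too, so look for residual spikes beside nearly silent neighbors. This may not hold in every preparation, so check that silencing dLGN removes those spikes. For now, label them narrow-spiking, possibly axonal.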